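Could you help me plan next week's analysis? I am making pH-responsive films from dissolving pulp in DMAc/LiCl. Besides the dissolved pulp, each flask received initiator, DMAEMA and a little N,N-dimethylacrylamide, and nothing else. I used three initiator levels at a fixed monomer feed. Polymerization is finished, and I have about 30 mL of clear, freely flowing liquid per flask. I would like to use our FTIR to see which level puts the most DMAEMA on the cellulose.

The usual first move is to precipitate in water, wash and measure a band ratio, and for your flasks that is the right one.

I did check your second monomer. Had it been N,N′-methylenebisacrylamide, its two vinyl groups could have tied PDMAEMA into insoluble microscopic particles. These become buried in regenerating cellulose and can raise the apparent grafting by an order of magnitude. They have to be centrifuged and filtered from the mixture, diluted fivefold with DMAc/LiCl, ahead of any water.

Despite its similar name, N,N-dimethylacrylamide has just one vinyl group and is not a crosslinker. Your ungrafted copolymer is water-soluble, so the ordinary plan applies.

1. **Precipitate on the first day.** Stir 10 mL from each flask into its own 500 mL of deionized water. Prepare duplicates to show how much the workup varies.
2. **Wash for about five days.** Replace the room-temperature water at two-day intervals. This draws out DMAc, LiCl, leftover monomers and loose copolymer.
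3. **Dry thoroughly.** Hold the samples under vacuum until successive weighings agree.
4. **Collect the spectra.** Include untreated pulp as a reference. The comonomer's amide band lies below the ester band, near that of absorbed water, so choose your baseline points carefully and keep them fixed.
5. **Compare the initiator levels.** Use R = I(1724 cm⁻¹)/I(897 cm⁻¹), which scales the DMAEMA ester signal to the cellulose signal.

The highest R identifies the condition that leaves the most DMAEMA units in the washed cellulose. Present it as a relative grafting index. Converting it to composition would take standards of known content, and claiming covalent linkage would take independent evidence, but you need neither to choose a condition for your films.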